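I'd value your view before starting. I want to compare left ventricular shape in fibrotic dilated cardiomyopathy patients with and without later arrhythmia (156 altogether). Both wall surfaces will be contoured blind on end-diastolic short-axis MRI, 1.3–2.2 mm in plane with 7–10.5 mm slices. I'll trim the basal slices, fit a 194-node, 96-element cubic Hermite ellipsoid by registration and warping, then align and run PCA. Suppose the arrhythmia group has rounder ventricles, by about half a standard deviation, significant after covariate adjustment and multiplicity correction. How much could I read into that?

The size of the effect sets the scale for judging artefacts. Half a standard deviation in roundness corresponds very roughly to 3–5 mm of diameter at a fixed length.

An ellipsoidal template could impose its own shape, but a 194-node cubic Hermite mesh has ample freedom to follow overall ventricular form. Fitting errors of roughly 1–2 mm would mainly affect local detail. To create the result, they would have to be larger, consistently directed and different between groups. A shared template is more likely to shrink differences slightly, and comparing mesh-to-contour residuals between groups would reveal any imbalance.

Thick slices and basal trimming make length uncertain by several millimetres per patient. With blind contouring and one trimming rule, this should mostly add noise, unless slice protocol happens to track outcome.

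The finding could reasonably be read as a real, moderate association between a rounder end-diastolic ventricle and later arrhythmia, beyond the covariates included. If these cover volume, ejection fraction and scar burden, shape plausibly adds information. It would not establish causation or useful individual prediction: half a standard deviation implies an AUC of about 0.64, and clinical use would need independent validation.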